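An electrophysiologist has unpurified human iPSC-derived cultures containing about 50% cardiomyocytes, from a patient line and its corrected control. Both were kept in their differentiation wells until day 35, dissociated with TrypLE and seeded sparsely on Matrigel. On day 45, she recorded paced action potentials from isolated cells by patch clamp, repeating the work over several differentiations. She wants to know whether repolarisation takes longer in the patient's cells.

Start from what generates the signal. Velocity across a sheet depends on current passing between cells, and therefore on contacts rebuilt after dissociation. Unpurified cultures can rebuild these poorly after about day 20, so sheets need replating on days 12-18 and at least 10 days in place.

Here, each trace comes from one isolated cell's membrane. Contacts between cells never enter the measurement, so day 35 dissociation is acceptable. Calculate APD90 as the time of 90% repolarisation minus the upstroke time, and compare lines at matched pacing rates, accounting for differentiation batch.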